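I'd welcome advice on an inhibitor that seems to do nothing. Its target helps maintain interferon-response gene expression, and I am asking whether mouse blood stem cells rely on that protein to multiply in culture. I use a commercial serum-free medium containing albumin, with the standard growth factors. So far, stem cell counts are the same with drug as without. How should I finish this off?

Most people would increase the concentration first, then declare the protein unnecessary. However, albumin-containing cultures differentiate and fill with inflammatory cytokines, which may supply the signal you removed, so stronger dosing can fail too. Instead, move half of each donor's fresh cells into albumin-free polyvinyl alcohol medium, where inflammation stays low, and keep half in your current medium. Titrate against vehicle in both, and compare the fraction of absolute stem cell yield lost by day 7. A larger loss without albumin reveals a medium-dependent effect, although it doesn't prove that cytokines were responsible.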